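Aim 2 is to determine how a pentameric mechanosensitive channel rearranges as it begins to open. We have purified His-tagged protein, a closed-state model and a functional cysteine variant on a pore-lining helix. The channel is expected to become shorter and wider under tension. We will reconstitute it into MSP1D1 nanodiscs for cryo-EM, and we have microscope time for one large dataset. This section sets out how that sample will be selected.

The conventional first choice would be a short lipid such as DMPC, assembled near its melting point, because thin bilayers favor flat channels. Bulk thickness can mislead in nanodiscs, however. MscL stays closed in DMPC and DOPC discs but expands in long, saturated DSPC, possibly because too few lipids stretch across an area fixed by the scaffold.

Our lead condition will therefore be DSPC, with DOPC as the control. We will mix protein, scaffold and lipid at 1:1:80 for 40 minutes at room temperature, then remove detergent overnight at 4 °C. We will stay far below DSPC's 55 °C transition, since warming might weaken the effect.

This behavior is known for only one channel, so DEER will precede imaging. Each distance distribution P will be compared with the simulated closed distribution Q, both normalized to sum to one. We will calculate the overlap, Σ√(PQ), and the earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative and Δr is the bin width. A sample will advance only if it reproducibly shows lower overlap and greater distance than the control.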